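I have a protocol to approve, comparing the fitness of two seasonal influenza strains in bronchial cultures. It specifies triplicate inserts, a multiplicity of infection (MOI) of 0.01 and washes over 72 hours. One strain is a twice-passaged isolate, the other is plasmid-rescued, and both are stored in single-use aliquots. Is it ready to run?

I notice that the inputs have different origins and only one number to vouch for their equivalence. Whatever that number misses can pass for biology. Amylase lots with identical labelled activity can leave different amounts of starch undigested, possibly because something in wholemeal hinders certain lots.

My number is infectious titer, which overlooks defective interfering particles. Probably because of these, a passaged isolate can trail a rescued virus at 0.01 and 0.1 while matching it at 0.001. I could wrongly call this strain unfit.

The evidence is thin, but I can't trust 0.01 alone. I'll request all three doses in one culture batch, still in triplicate, with 0.001 declared primary. Any deficit seen only at the higher doses goes down as a probable stock artifact.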